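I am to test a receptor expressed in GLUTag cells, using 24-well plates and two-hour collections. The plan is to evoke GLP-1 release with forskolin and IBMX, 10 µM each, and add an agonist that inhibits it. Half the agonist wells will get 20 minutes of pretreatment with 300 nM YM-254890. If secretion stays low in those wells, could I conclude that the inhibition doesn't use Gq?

My whole inference would rest on one drug changing one thing. But a final readout depends on several processes, and a blocker that disturbs two gives me only their net effect. I remember that inhibitors of cellular uptake can also reduce how many DNA particles stick to the cell surface, for no known reason, so a low count inside exaggerates the block on entry.

What else does my readout depend on? It needs the stimulus to work, much as uptake needs attachment. If YM lifted the receptor's inhibition while weakening the stimulus, secretion would stay low, and I would dismiss Gq after successfully blocking its effect.

I couldn't deduce it from a pathway diagram, but YM does suppress forskolin/IBMX-evoked release in GLUTag cells, even at 100 nM and without the receptor. Whether that reflects basal Gq activity or another target is unknown. So I could conclude very little.

I'll switch to 300 nM PMA, which activates protein kinase C and escapes the suppression. I'll run basal, PMA and PMA-plus-agonist wells, with and without YM, in receptor-expressing and control cells. Inhibition can be modest under PMA, so if I can't detect it I'll pilot 50 mM KCl. Otherwise I'll ask whether percentage inhibition, calculated against each group's own PMA wells, shrinks with YM.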